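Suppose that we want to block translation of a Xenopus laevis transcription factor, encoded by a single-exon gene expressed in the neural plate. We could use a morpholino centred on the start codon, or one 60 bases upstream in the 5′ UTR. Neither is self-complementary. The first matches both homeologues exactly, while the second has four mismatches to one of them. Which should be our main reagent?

An oligo that folds on itself binds poorly, but neither candidate has that fault. A subtler issue is that a reagent aimed at a mature message can also encounter the newly made transcript and upset its processing, probably by physical obstruction. Thus a start-codon morpholino can cause intron retention when it crosses an exon junction, or skipping when it lies in an internal exon.

Both outcomes depend on there being an intron to remove, and this gene has none. Moving upstream would buy no protection, and might leave one homeologue active. Choose the start-codon morpholino, titrate it against control-injected siblings with the usual specificity controls, and interpret loss of the protein as a translation block.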